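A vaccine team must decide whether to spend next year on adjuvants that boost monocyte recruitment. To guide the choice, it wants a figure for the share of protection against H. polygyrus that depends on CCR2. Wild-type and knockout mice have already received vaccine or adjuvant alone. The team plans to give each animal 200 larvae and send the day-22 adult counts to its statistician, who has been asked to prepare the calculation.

The natural first move is to calculate protection in each genotype as P = 1 − V/C, where V and C are the vaccinated and control means, and take 1 − P(KO)/P(WT) as the CCR2-dependent share.

Consider how each count arises. Larvae enter the gut wall, break out around days 7–9, and then persist or are expelled. A day-22 count exists only if the host survives that sequence. Unvaccinated knockouts can die with intestinal bleeding at emergence, while vaccinated knockouts survive and clear the worms. C(KO) may therefore be missing or describe only unusual survivors. Entering zero makes the ratio undefined.

The design follows from this.

1. Find out whether C(KO) is obtainable by piloting a few unvaccinated knockouts. Mortality evidence is too sparse to predict a colony's rate.
2. Record why counts go missing. Fix humane endpoints, track weight, pallor, posture and faecal blood over days 6–10, and examine casualties for bleeding.
3. If the pilot loses mice, sample that group and matched comparators on days 5–6. These establishment counts cannot replace C(KO), because expulsion comes later.
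4. Choose a main estimate that omits C(KO): D = V(KO) − V(WT), with a confidence interval.
5. Check that C(WT) shows a successful challenge, and use it as the stated denominator for both genotypes. The protection lost is then [1 − V(WT)/C(WT)] − [1 − V(KO)/C(WT)] = D/C(WT). This cannot separate a weaker vaccine effect from greater baseline susceptibility. That requires the interaction, and hence four largely intact groups.
6. Present survival with the estimate, marking lost groups unavailable. Verify reduced intestinal monocytes and check the wall for live worms.

If both vaccinated burdens are near zero and the interval is narrow, clearance gives the team no evidence for prioritising CCR2-dependent recruitment. Other macrophages may still contribute, and deaths among controls concern the separate matter of surviving infection.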